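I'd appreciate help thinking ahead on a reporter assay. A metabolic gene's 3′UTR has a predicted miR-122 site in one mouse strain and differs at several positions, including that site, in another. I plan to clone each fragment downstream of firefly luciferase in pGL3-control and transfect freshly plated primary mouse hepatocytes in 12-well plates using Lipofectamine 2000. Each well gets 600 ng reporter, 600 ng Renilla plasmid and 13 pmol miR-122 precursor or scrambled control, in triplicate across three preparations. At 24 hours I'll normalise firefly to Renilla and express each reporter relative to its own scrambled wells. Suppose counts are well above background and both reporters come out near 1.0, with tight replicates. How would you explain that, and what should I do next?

A ratio near 1.0 says that adding precursor changed nothing. If the site were nevertheless functional, the step hidden from the controls would be the assumption that scrambled wells represent an unrepressed reporter. In freshly plated hepatocytes they do not. miR-122 is the dominant hepatocyte microRNA, present at roughly tens of thousands of copies per cell or more, and it remains abundant over this short culture. A responsive reporter is therefore likely to be close to fully repressed already. For example, an allele repressed twofold in both scrambled and precursor wells scores 1.0, exactly like an allele with no site. Dividing each reporter by its own scrambled value removes the very difference being sought.

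Failed precursor delivery or activity could give the same result, since strong luciferase counts only establish plasmid delivery. This is less likely, because cells taking up plasmid lipoplexes generally receive the co-transfected RNA too, and 13 pmol in roughly 1 mL is an ordinary effective dose.

The likeliest explanation is thus that endogenous miR-122 leaves little room for further repression, so the result cannot distinguish a working site from an inactive one. The first step is to compare firefly/Renilla ratios between the two reporters in the existing scrambled wells. Lower expression from the site-bearing allele would be suggestive, although the other sequence differences or plasmid preparation quality could also cause it.

The decisive experiment is to repeat the hepatocyte assay with a miR-122 inhibitor and matched control, including empty vector, a known miR-122 sensor and constructs that swap only the site between alleles. A functional site should give a rise on inhibition that disappears when the site is disrupted. The precursor experiment belongs in cells with little miR-122, such as HEK293, where the same reporter should fall.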